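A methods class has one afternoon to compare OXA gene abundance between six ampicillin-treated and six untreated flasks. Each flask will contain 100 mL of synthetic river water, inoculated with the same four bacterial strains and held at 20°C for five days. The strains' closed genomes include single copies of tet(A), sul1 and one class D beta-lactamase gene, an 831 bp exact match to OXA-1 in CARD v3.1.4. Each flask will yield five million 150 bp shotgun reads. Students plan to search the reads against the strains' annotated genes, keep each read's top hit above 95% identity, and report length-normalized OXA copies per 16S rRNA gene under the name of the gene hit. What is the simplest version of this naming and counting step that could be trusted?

Naming a read after its top hit assumes that the reference contains the true source and that no close relative competes for it. With OXA genes, this often fails. The name covers very divergent families, while variants within a family can differ by one base, so a 150 bp read usually cannot identify an allele in an environmental sample.

Here, however, the community is defined, the genomes are closed, and their only class D gene matches OXA-1 over all 831 bp. The name is established by the genomes, and the reads only have to count it. Other beta-lactamase classes, tet(A) and sul1 are far too different to compete at 95% nucleotide identity across a read.

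Ampicillin could select a mutation during the five days, but a read with one mismatch is still 149/150 = 99.3% identical and would be counted at the correct locus. Synthetic water should supply no additional OXA genes. Clustering into families or assembling reads would therefore add nothing.

Depth is also unlikely to be limiting. Each flask yields 5,000,000 × 150 = 750 million bases. Assuming four equally abundant 5 Mb genomes, coverage is 750/20 = 37.5-fold, ample unless carriers become rare.

The denominator is the one place where top hits are ambiguous, because 16S genes occur in multiple copies and share conserved regions. Ties are harmless provided each read is counted once and all 16S hits are pooled. Strains may differ in 16S copy number, but that is consistent with reporting copies per 16S gene rather than per cell.

The students' plan can be used as written. Keep one top hit per read above 95% identity, label the OXA hits OXA-1, and calculate (OXA-1 reads/831) divided by (pooled 16S reads/the length of one 16S gene) for each flask. Compare the six treated ratios with the six untreated ones. Confidence is high that this will name and count the gene correctly, whether or not ampicillin changes its abundance.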